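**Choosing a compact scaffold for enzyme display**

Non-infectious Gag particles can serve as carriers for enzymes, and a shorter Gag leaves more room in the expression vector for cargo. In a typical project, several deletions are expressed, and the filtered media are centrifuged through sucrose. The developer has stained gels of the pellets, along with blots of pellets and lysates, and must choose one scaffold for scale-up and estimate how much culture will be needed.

Candidates can be ranked by yield only after they have been shown to form particles. A deletion that cannot assemble may still give a Coomassie-visible band, probably because aggregated Gag is shed with membrane. Choosing the heaviest band could therefore commit the project to manufacturing debris. The frequency of this error is unknown, as the evidence for it is narrow and qualitative.

First qualify each candidate by thin-section electron microscopy in the production cell line, with full-length Gag and empty vector as controls. Fix cells from independent transfections at about 48 hours and inspect their surfaces, interiors and surroundings. Retain constructs that give spherical buds and free shells, which measure roughly 100 nm for full-length Gag. Where a heavy band accompanies only dense membrane patches, image the pellet, and reject the construct if shells are absent there too.

Then rank the qualified scaffolds by 100 × (mutant pellet/lysate) / (full-length pellet/lysate), using one detection method throughout. Estimate culture volume by dividing the Gag mass required by the chosen scaffold's pelleted mass per liter.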